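A gel shift is meant to tell you whether a protein binds a piece of DNA. With the fly protein CTCF, I read, using only the DNA-gripping zinc fingers misses sites that the complete protein binds. Possibly other regions add contacts, or the fragment folds badly. What I take from this is that weak binding by an excerpt of a system need not hold for all of it.

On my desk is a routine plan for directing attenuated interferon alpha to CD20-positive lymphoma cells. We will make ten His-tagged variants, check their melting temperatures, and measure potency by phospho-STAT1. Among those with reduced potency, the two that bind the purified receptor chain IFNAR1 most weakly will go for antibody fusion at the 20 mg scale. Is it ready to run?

This time the excerpt is on the receptor side. IFNAR1 corresponds to the fingers, and the two-chain receptor to complete CTCF. The omitted chain, IFNAR2, is the tighter binder, so our apparent nonbinders might attach to cells almost normally. Simply using full-length IFNAR1 would not help, because the missing contacts belong to another protein.

Would retained binding spoil targeting? CTCF cannot tell me, but IL-12 offers a warning. A p35 mutant that binds one chain poorly, yet still binds cells, gains essentially nothing from an antibody. A p40 mutant that has lost cell binding is strongly rescued, probably because the antibody replaces capture. Interferon may differ, so I can only suspect the same.

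I will amend the plan to favour loss of binding to intact cells with both chains. We will titrate all ten and wild type by flow cytometry, without targeting antibody, starting with 10 pM to 1 µM and subtracting receptor-knockout background. Poor binders that still signal at high doses go first, with one normal binder for comparison. Before scaling up, we will make small batches of targeted and irrelevant-antibody fusions and compare their EC50 values.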